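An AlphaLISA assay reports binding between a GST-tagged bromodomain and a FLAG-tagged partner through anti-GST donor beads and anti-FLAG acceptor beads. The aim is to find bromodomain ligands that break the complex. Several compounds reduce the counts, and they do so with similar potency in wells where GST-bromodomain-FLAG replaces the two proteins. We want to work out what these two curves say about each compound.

The second set of wells still contains the bromodomain. To see why that matters, write the background-subtracted signal roughly as S = D × P, where D is detection efficiency and P is the amount of protein productively bridging beads. Dividing by vehicle gives the surviving fraction, s = d × p.

In the primary assay, s = d × p(complex). In the second assay, s = d × p(target). Rejecting these hits assumes that p(target) stays at 1. Yet GST dimerises, so some bridges may involve several molecules, whose association a ligand could change. That mechanism is unproven, but two curves cannot separate d from p, and one binding event could give both the same potency.

We therefore need a third measurement without the bromodomain. Keep the hits and titrate them against GST-FLAG, matching the dual-tagged protein's concentration, beads and buffer. Here s approximates d. If it falls at comparable doses, reject the compound. If it stays near 1, the effect depends on the bromodomain, so measure binding to GST-free protein by surface plasmon resonance. Aggregation or denaturation could also lower p, and how often this pattern marks a specific binder is unknown.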